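When does a reproducible value fail to describe the undisturbed organism? Cultured cells stained with MitoTracker Green to outline their mitochondria can give steady but depressed rates for the enzyme succinate dehydrogenase. Extensive washing does not prevent this, possibly because the dye binds mitochondrial thiols.

Mice with degenerating retinas, recorded under urethane, show a regular retinal oscillation that is slower than in isolated tissue, for reasons unknown. The two cases share a pattern: preparing to measure a process has altered it.

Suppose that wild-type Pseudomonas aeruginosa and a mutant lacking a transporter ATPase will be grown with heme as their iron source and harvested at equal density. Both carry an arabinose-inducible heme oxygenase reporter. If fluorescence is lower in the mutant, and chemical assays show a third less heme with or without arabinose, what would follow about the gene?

Here too, all samples share a preparation that touches the process. The reporter corresponds to the dye or anaesthetic, and omitting arabinose, like washing, only seems to remove it. Uninduced cells still contain heme-destroying enzyme, which may affect the two genotypes unequally. Such a deficit can become an increase without the sensor, though how often is unknown. Concluding that the gene keeps heme high could thus be exactly wrong.

The result would establish a deficit only in sensor-carrying cells, because an uninduced strain is not sensor-free. No correction factor exists. Grow both genotypes in parallel with empty vector, and measure heme per unit biomass by pyridine hemochrome and by porphyrin fluorescence with an unheated blank. Judge the gene by that pair's ratio, provided the two assays agree.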